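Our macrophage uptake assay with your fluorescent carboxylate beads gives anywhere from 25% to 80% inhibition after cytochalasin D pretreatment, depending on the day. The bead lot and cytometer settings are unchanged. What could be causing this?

The likeliest cause is a varying contribution from beads stuck to the outside of the cells. Cytochalasin D blocks engulfment but leaves binding largely intact, and the cytometer counts both. Inconsistent drug exposure is a close second.

1. Surface binding varies with washing and harvesting. Use three or four cold washes and a fixed detachment method, and subtract the signal from a 4 °C control. Trypan blue quenches poorly when the dye is inside the polymer, so don't rely on it.

2. The drug may be washing out or losing potency. Its effect is reversible, so pretreat for 30 minutes at 5 to 10 µM and keep it present throughout uptake. Use single-use DMSO aliquots stored at −20 °C, with a matched vehicle control.

3. The cells may differ between days. Weak baseline uptake shrinks the apparent inhibition, so standardise density, passage range and time since differentiation. With primary cells, compare within each donor.

4. The effective bead dose may be drifting. Vortex and briefly bath-sonicate the beads, then use a fixed ratio, such as 10 per cell, for 30 to 60 minutes. Stay with one serum lot, as adsorbed proteins affect uptake. Beads below about 0.5 µm can also enter by routes less dependent on actin.

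To separate these quickly, look at the raw values from your existing runs. If the untreated signal moves while the treated signal stays steady, suspect the cells or bead dose. If the treated signal moves, suspect washing or the drug. Then run old and fresh drug side by side with vehicle and 4 °C controls, gating on live single cells. A high cold signal points to binding, while better inhibition with fresh drug points to the stock.

Report mean fluorescence as well as percentage positive, which saturates at high bead doses. If the spread persists, image treated cells by confocal with a membrane stain to see where the beads are.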